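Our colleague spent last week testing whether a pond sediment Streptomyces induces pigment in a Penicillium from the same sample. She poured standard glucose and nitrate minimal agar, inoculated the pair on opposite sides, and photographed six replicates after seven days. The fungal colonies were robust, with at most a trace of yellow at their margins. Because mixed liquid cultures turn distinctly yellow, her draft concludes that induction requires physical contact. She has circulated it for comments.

That conclusion could mistake an underdosed fungus for one that needs to be touched. Despite its name, minimal medium supports dense mycelium, in which a response can all but vanish. Replication cannot help when every plate shares the problem.

The essential revision is to make the fungus grow thinly by leaving carbon and nitrogen out of the bulk agar. Each litre should contain only agar, 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄. She should cut a pair of 15 mm wells per dish, at assorted distances. One takes her minimal agar, with 1% glucose, 10 mM nitrate and required supplements. The other takes M79 agar (10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, pH 7.2).

The first plug receives 1 µL of fungal spores at 5 × 10⁶/mL, and the second receives 1 µL of bacterial spores at 5 × 10⁸/mL. Over about seven days at 30°C, or cooler if her mould requires it, she should watch for one-sided yellowing ahead of contact. A slight response is a reason to lower the density further. Dishes without bacteria will reveal whether this Penicillium can spread without starvation turning it yellow. Enriching the base as a precaution would restore the original problem.

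Any positive needs two checks. Repeating it with the bacterium inside dialysis tubing will exclude unseen hyphal contact, though with some loss of colour. She should also sample a grid of 1 cm squares spanning both colonies, extract each with 3 mL of acetonitrile, acetic acid and water (79:1:20), and calculate the rank correlation between absorbance at 400 nm and pigment measured by LC-MS.

The benefit is not established for her pair, so she should run her original plates in parallel. An improvement could reflect either lower density or fewer nutrients, and would not prove that the signal travels in sediment.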